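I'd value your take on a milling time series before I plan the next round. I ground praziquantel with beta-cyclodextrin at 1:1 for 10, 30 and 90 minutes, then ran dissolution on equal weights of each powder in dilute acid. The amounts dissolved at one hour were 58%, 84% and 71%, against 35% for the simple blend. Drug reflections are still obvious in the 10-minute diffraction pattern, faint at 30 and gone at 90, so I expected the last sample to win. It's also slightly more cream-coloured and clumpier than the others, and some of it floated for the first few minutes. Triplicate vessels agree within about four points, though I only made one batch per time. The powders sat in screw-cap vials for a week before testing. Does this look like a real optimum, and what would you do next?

It looks like a real difference between these powders, since 13 points is well beyond your vessel scatter, but one batch per time doesn't establish a milling optimum. My best bet is that the 90-minute powder has agglomerated and wets poorly, which fits the clumping and floating. Losing the last crystallinity can easily gain you less than caking costs.

The colour makes degradation the next suspect. Praziquantel can degrade when co-ground with some excipients, and equal powder weights may no longer contain equal doses. Jar wear can also tint a powder. Third is moisture uptake and recrystallisation during the week in vials, particularly if you ran diffraction before storage.

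Start with the powders you have. Assay all three by HPLC, looking for new peaks, since a plain UV reading may count degradants as drug. Repeat diffraction on the 90-minute sample, then gently pass it and the 30-minute sample through the same sieve, around 250 micrometres. Rerun dissolution at equal assayed doses, prewetting both identically and sampling at 5, 10, 20, 30, 60 and 120 minutes. If the gap closes with normal assays, it was wetting and agglomeration. A low assay with extra peaks means degradation, while returning reflections implicate storage. An early concentration peak followed by a decline indicates precipitation in the vessel, for which a little HPMC is worth trying.

For the next round, make three independent batches each at 20, 30, 45 and 60 minutes, with a 90-minute repeat as a check. Keep the jar loading constant, pause to cool and scrape every 10 minutes, and sieve everything alike. Test within a day and again after a week over desiccant.

If 30 to 45 minutes still wins, use it. Faint reflections are acceptable if performance holds on storage, though keep checking them because residual crystals can seed regrowth.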